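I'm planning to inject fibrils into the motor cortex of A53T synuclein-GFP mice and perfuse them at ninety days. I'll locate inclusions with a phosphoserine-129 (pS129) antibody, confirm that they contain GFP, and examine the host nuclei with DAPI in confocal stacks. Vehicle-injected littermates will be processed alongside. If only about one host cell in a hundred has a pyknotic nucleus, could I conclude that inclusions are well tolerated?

Most people would ask about damage from the needle, but your vehicle-injected littermates cover that.

My concern is that a cell must pass a staining test before you look at its health. Whenever disturbance weakens the identifying signal, the cells that remain give too reassuring a picture. Blood analysers that recognise neutrophils by an internal enzyme show how this happens: isolation makes the cells release it, and some are then filed as another cell type.

Your identifying signal is pS129. In this line, a small minority of inclusions lack it, and they often sit beside pyknotic nuclei. Nobody knows why, but excluding them will make your figure too low. There is also a separate fact about these mice. At ninety days, expect most inclusions to be in astrocytes, which survive with them for months, whereas neurons typically last about a week. You could be calling inclusions harmless after many of their hosts have disappeared.

Mark inclusions by their bright, compact or flame-like GFP before opening the pS129 channel. Assign each to a nucleus in three dimensions, then record pyknosis and pS129, keeping the negatives. Use GFAP and NeuN on neighbouring sections, and give each mouse's pyknotic fraction by cell type as well as overall.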